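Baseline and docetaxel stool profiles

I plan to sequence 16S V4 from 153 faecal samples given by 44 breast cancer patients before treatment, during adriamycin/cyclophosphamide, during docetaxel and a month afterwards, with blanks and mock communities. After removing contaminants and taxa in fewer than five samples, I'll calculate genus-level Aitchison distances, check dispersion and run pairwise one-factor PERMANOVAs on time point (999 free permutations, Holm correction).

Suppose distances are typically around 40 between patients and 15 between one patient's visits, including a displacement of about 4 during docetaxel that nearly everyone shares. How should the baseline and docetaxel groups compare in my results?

Let's put numbers on what the test sees. We have about 38 samples per time point, mostly from the same people. The concern is that free permutations ignore this pairing and judge a change within patients against the variation between them.

A typical distance of 40 between patients implies a variance per sample of roughly half of 40 squared, or 800. That is approximately our residual mean square. A shared displacement of 4 contributes 38/2 times 16, or about 300, to the time-point sum of squares. Variation within patients adds roughly half of 15 squared, or 110. Stable patient differences largely cancel between the two centroids because the same people are in both. We therefore get a pseudo-F of roughly 410/800, or 0.5, and an R² of about 0.7%.

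Now we shuffle the labels freely. Patients no longer balance across groups, so their differences enter the numerator, and the permuted F values centre near 1. Our real groups are more alike than most shuffled groups, despite the shared shift. Missing visits will raise the observed F somewhat, but probably not enough to approach significance. The dispersion check will not reveal this problem, and Holm correction only raises the p-value.

What if we swap labels only within each patient? Our observed sum of squares of about 410 is then compared with a null expectation of about 110. An excess of three to four times should be readily detectable when the noise is spread across many genera.

As planned, we should expect baseline and docetaxel to overlap heavily and test as nonsignificant, with R² around or below 1% and an adjusted p-value probably near 1. That would be a false negative. We should instead use patients with both visits, fit patient before time point, and restrict permutations within patient, keeping the Holm correction. That analysis will probably detect the small, consistent shift during docetaxel.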